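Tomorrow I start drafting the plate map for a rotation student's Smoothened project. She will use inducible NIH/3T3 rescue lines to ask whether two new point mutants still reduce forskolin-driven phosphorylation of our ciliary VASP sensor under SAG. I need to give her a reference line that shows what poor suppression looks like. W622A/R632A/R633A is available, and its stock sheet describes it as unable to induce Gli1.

That description doesn't qualify it for this role, because the triple mutant still suppresses the sensor. I will use Smo-null cells as the baseline and wild type as the positive control. A635S can show impaired suppression, although it may not reach the null level. With results differing among labs, she should verify these controls herself. Her map will pair imaging with Gli1 qPCR for every line, with and without SAG, so that neither result gets inferred from the other. The triple mutant will not define her baseline.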